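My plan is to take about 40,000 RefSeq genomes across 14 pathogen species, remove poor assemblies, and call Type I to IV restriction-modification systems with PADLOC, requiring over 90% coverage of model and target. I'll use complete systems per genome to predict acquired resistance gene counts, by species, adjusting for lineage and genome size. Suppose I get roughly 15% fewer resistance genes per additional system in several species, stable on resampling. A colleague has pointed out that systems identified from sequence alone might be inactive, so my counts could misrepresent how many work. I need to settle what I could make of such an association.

Some annotated systems will be inactive, since a point mutation or silenced promoter can pass a coverage filter. Requiring complete systems and over 90% coverage does remove most truncated remnants, so the annotated count should still track the working count.

The direction of the remaining error matters. Dead systems counted alongside working ones generally dilute an effect. If, for illustration, a fifth were inactive at random, 15% fewer genes per annotated system would correspond to roughly 18% fewer per working one. To manufacture the association, inactive systems would have to accumulate preferentially in genomes with few resistance genes, after adjustment for lineage and genome size, and do so in several species. Nothing here suggests that pattern.

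Inactive systems therefore don't undermine the result. I can report that, in those species, each additional complete annotated system is associated with roughly 15% fewer acquired resistance genes. That is observational support for restriction-modification acting as a barrier to gene acquisition, and inactivity would, if anything, make the estimate somewhat conservative.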